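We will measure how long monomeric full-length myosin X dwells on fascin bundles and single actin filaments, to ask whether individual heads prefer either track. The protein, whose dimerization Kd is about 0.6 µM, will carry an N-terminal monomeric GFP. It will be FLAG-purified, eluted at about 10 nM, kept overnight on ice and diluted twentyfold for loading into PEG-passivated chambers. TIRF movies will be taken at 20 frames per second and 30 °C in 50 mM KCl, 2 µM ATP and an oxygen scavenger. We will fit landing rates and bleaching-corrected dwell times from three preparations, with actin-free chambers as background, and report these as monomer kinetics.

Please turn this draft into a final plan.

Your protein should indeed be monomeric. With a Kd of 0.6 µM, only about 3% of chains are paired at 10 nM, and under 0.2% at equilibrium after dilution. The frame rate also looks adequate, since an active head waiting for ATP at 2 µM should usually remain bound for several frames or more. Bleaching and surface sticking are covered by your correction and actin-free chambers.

Those dimer percentages assume equilibrium, so could the sample's history leave more pairs than they suggest? That would need a recent spell at high concentration. Your protein spends the night at about 10 nM, sixtyfold below Kd, which gives any weak pairs formed on the resin many hours to separate. Even if every dimer in that equilibrated stock survived the final dilution, only about 3% of chains would be paired. Folding of the tail onto the head may reduce landings, but that is a property of the full-length monomer you set out to measure, and the same protein meets both tracks.

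Run the draft with its purification, overnight hold, imaging conditions, actin-free backgrounds and three preparations. During analysis, confirm that the fitted spots have the brightness of a single GFP. Express landings per length of constituent filament, since a bundle offers more actin per micrometre. Then report the landing rates and bleaching-corrected dwell times as the kinetics of full-length monomers.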